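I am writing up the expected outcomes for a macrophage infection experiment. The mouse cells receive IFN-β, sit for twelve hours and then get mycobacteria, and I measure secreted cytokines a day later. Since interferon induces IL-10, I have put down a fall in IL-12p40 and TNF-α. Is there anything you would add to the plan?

The twelve-hour wait could reverse your prediction. With M. tuberculosis, IFN-β suppresses both cytokines when given near infection, but enhances them when given 8–12 h earlier, even though IL-10 still climbs. Provisionally predict an increase. The evidence is narrow, so verify it with your dose and organism. Treat wells 12, 8, 4, 2 and 0 h ahead, wash them alike, and infect and harvest together. Divide each result by its infection-only control. A reversal means ratios below one at 0 h and above one at long leads, reproduced in independent experiments.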